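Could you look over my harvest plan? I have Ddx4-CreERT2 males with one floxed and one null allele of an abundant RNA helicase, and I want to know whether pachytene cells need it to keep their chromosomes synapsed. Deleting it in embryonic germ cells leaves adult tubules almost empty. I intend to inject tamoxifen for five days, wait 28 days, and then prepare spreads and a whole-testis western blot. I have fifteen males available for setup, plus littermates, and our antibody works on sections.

Spend those fifteen males on finding the harvest day, which may fall within the first week. Even abundant proteins can disappear from nondividing spermatocytes in days. Your empty tubules suggest that deficient cells may die, and if precursors also arrest, the pachytene cells present at four weeks will largely be escapers with normal synapsis.

1. Collect three mutants, with tamoxifen-treated controls, on each of days 0, 2, 4, 6 and 8 after the last injection. Favor the first three dates if you run short.

2. Stage sections with peanut agglutinin, identify mid-to-late pachytene cells with SYCP3 and H1t, and count them per tubule cross-section. Add TUNEL to see where death occurs. Spreads supply only proportions, so you need these sections.

3. Co-stain for the helicase, scoring zygotene and pachytene separately. A weaker western band could reflect either protein loss or cell loss.

4. Calculate usable yield as target cells per tubule multiplied by their negative fraction. Then make the decision that matters most: take the earliest day with a negative majority and counts near control values. Accept some positive cells, because a couple more days could cost you most of the population.

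5. Look for selection. If pachytene counts and their negative fraction both drop while zygotene cells stay negative, suspect death or upstream arrest. Confirm depletion in every mouse used for the final spreads.

6. Establish when the scored cells lost the helicase. Pachytene lasts about a week, so late pachytene cells on day 2 left zygotene before dosing finished. If day 0 zygotene cells retain the helicase and show normal RPA2 foci, those later synapsis defects probably reflect failed maintenance.

Pencil in day 2, but let your pilot overrule it, since that estimate rests on little evidence. If counts stay steady and depletion is still improving on day 8, add later dates.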